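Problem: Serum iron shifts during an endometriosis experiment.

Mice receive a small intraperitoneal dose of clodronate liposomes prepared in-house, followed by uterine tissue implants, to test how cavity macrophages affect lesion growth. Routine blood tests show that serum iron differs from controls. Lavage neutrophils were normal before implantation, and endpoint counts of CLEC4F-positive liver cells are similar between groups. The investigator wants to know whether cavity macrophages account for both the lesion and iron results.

Normal endpoint counts can arise after the liver has lost its macrophages and refilled. Liposomes travel from abdominal lymphatics into blood, and even a dose that leaves neutrophils unchanged can kill most Kupffer cells within a day. Recruited monocytes take their place and acquire CLEC4F. Kupffer cells recycle iron, so their loss is a possible contributor, although these data cannot establish that.

To diagnose it, compare liver, omentum and lavage with controls 24 hours after dosing, then at implantation and harvest. Evidence across formulations is sparse, which makes the early check essential for a homemade batch. Count F4/80-high, CD11b-intermediate liver cells regardless of TIM4, and then determine how many express it. A full compartment with a depressed TIM4-positive percentage signals turnover. Assess omental TIM4 separately in CD102-positive and CD102-negative macrophages. For lengthy experiments, use fate mapping, because recruits can become TIM4-positive.

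To resolve the attribution, restore purified congenic cavity macrophages, verify their location, and see which outcomes are rescued. Otherwise, report both findings as following macrophage depletion in multiple tissues. Further dilution is not an established fix.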